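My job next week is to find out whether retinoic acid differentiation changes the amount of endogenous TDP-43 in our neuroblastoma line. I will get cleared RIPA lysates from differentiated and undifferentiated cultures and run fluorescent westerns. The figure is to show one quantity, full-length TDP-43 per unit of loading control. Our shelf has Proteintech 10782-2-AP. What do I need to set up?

Antibody choice would matter if I were after the faint 35 kDa fragment. In SH-SY5Y lysates, Abcam ab57105 detects it and 10782-2-AP doesn't reliably, although evidence is thin and labs disagree, so I would check both myself against a knockdown. But this figure plots only full-length protein, which either antibody shows. I can skip that comparison as long as I claim nothing about fragments. I'll use the vial we have, measure the unsaturated 43 kDa band, subtract local background and divide by the loading control.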